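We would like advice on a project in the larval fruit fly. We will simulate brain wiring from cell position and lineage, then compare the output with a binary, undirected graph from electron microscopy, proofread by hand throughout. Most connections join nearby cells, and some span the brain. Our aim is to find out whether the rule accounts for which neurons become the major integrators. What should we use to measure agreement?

People will ask first about automatic segmentation errors, but full proofreading largely answers them. I am more interested in your mixture of plentiful local links and scarce distant ones. When a structure is boiled down to summary statistics, one kind of component can govern the summary while another governs the property you want to explain. Optimising the summary then improves the wrong thing.

The conventional choice would be max(KS), the worst mismatch among the distributions of degree, clustering, betweenness and edge length. In human cortical networks, it objects more to length-matched rewiring of short edges than of long edges, probably because short ones complete so many triangles. Long-edge rewiring, however, does more to change the hubs. Your integrators are hubs, so you might accept a rule that builds plausible neighbourhoods and promotes the wrong neurons. A graph of single cells is far from tractography, which makes this only a suspicion.

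Because a good human score speaks mainly for short-range structure, plan on measuring long-range accuracy separately in the fly. Begin by progressively replacing real edges with absent ones of similar length, each moved once. Do this shortest-first, longest-first and randomly, about 30 times each, plotting the four KS components and the nodal degree correlation. That should reveal whether hubs can move while the score stays respectable. Then judge every simulation on neuron-by-neuron degree rank correlation, and on the fractions of real edges recovered and generated edges that are false, in length bands drawn from your own data.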